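When a stimulus does almost nothing, should you turn it up? Consider neurotensin receptors, which retreat into neurons when activated. In fresh brain slices, many can retreat before any drug arrives, probably prompted by peptide spilled during cutting. What helps is resting the slices in a receptor blocker.

Or consider maltose-binding protein, a molecular clamp that shuts around sugar. Made in mammalian cells, it can ignore maltose, probably because it is gripping something acquired there. Loosening its binding pocket restores the movement. Both experiments begin with the response partly or wholly spent, and both are rescued by changing the starting state.

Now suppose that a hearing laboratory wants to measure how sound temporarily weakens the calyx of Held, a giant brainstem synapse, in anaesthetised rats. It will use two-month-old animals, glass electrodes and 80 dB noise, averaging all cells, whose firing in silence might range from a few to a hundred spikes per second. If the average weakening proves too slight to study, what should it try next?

Once again, the thing being added is present from the outset, so its effect is liable to be undercounted. Noise stands in for the drug or the sugar, and spontaneous spikes for the spilled peptide or the host's molecule. The busiest synapses may be weak before the noise starts, diluting the average and making the rat calyx seem resistant.

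That remains to be checked in these rats, but mice show where to look. Hybrids of 129S2 and C57BL/6J fire spontaneously about twice as fast as C57BL/6J and weaken very little with sound, probably because they are continuously depressed. Blocking the spikes would also block the response to sound, so the remedy here is selection. Plot each rat cell's weakening against its spontaneous rate, and examine those below about 20 spikes per second separately. If such cells are scarce and the species is negotiable, use C57BL/6J mice aged 30–60 days with confirmed hearing. A third to a half of their cells are that quiet, and these weaken by about 40%.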